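Three hours at 31°C will dot the core of a nematode's gonad with large clumps of RNA and protein, provided that the worm grew up at 20°C. Rear it at 24°C, and the same heat produces hardly any. The animal may have acclimated, though nobody knows the mechanism.

The difficulty extends beyond worms. A step regarded as mere upkeep can decide how an organism responds when the experiment officially begins.

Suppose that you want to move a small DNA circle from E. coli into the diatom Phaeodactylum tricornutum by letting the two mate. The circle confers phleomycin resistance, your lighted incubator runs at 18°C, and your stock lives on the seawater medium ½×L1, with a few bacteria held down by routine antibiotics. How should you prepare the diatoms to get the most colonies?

Here, too, there is a rearing period that looks like housekeeping. Cells keep some of the condition they acquire during it, however carefully the next step is controlled. The diatoms' diet corresponds to the worms' rearing temperature, and mating to the heat shock. Grow them on their usual medium by default, and you could mistake a modest yield for the method's limit.

Worms cannot tell us which diet is best. As it happens, adding 5% LB, a bacterial broth, roughly doubles both the diatom harvest and the colonies obtained from an equal number of cells, possibly by changing their physiology. The evidence covers one strain, but that strain carries sparse bacteria, so yours are no reason to abstain. Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Grow the diatoms on this for four days, check microscopically for bacterial overgrowth, and resuspend at 5 × 10⁸ cells/mL for mating.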